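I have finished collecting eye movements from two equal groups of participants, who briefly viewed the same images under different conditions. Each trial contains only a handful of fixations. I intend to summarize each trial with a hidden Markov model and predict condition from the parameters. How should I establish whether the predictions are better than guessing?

Your parameters will come from a search that begins at a random point, so the same few fixations can yield different models. Those differences can survive averaging across images and decide significance. Permuting labels afterward tests only the models you happened to get.

Commit now to a minimum of ten seeds. For each, rebuild every model, cross-validate, and repeat the classification with about 2,000 reassignments of participants' labels. Verify that reassigned labels give roughly 50% accuracy, since much more suggests leakage. Present all the runs, and treat significance that depends on the seed as fragile.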